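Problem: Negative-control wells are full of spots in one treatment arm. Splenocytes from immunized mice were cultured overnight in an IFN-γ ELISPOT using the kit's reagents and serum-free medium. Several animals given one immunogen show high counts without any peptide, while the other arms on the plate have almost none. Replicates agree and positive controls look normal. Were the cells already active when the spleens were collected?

Possible cause: Serum-free media can contain albumin and other proteins. One immunogen may prime cells that react to an ingredient, so clean neighboring arms do not clear the medium. Subtraction alone may understate recall if the same cells also recognize the peptide.

Action:
1. Prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Omit serum, albumin and serum substitutes. This supports splenocyte assays of up to 24 hours.
2. Divide each animal's cells, from every arm, between RPMI and kit medium. Run both even with thawed cells, so freezing cannot explain a difference.
3. In each medium, plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, using 20 µg/mL.
4. Compare background and matching-peptide minus no-peptide counts.

Interpretation: If background disappears only in RPMI and recall survives, report it as medium-dependent and switch all arms to RPMI. If recall also disappears, check viability and a positive control. Background in both media makes in vivo activation more plausible, though unproven. Evidence for this artifact is limited, and no ingredient has been identified.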